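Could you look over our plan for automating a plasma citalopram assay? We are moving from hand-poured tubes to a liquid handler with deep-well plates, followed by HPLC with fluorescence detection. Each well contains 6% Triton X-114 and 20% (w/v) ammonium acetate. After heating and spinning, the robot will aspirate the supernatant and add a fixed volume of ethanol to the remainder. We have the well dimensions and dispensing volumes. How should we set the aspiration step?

Plan for two withdrawals. At your salt concentration, the surfactant may form a middle band with water both above and below. Aspirating from above, like pouring, leaves the bottom water to dilute your extract.

First run the mixture in a transparent well of matching shape, since layer heights cannot be predicted from your volumes. If three layers appear, remove the uppermost, then slowly empty the lowest using a microsyringe or fine probe at the well bottom. Re-spin to check for remaining water. Measure the surfactant phase and dispense ethanol only afterwards.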